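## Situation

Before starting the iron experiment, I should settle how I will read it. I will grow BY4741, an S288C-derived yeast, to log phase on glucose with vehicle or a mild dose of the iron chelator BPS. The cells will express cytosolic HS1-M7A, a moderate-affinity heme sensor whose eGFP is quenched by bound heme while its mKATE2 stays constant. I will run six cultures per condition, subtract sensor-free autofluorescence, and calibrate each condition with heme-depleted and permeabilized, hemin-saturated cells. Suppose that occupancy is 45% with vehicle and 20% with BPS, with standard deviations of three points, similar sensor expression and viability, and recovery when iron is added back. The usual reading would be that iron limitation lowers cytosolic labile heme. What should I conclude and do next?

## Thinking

I want to see whether anything between the culture and the final number could imitate a fall in heme. BPS stays largely outside the cells and restricts iron uptake, and ferrochelatase needs iron to make heme. Less heme should reach the cytosolic sensor, leaving more eGFP unquenched. The direction makes sense.

Could the fluorescence change for another reason? Iron-starved cells may accumulate fluorescent porphyrins, but I am subtracting sensor-free background, taken from the matching condition. Altered pH or fluorophore maturation could shift the ratio, but each condition has its own empty and saturated endpoints, which should absorb much of that. Permeabilized cells are an imperfect stand-in for intact ones, yet I see no reason for that imperfection to create a gap of twenty-five points.

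Could the sensor be distorting the pool? It does bind some heme, but expression is similar in both groups, so unequal buffering is a poor explanation. Occupancies of 45% and 20% are both within its responsive range. Similar viability argues against dying cells, and recovery with iron argues against an unrelated action of BPS. With six cultures and standard deviations of three points, noise is not a serious contender.

Then there is the strain. I know that S288C derivatives carry a defective HAP1, which changes heme-responsive transcription. That could affect the size of the response in another background, and it would matter if I were using a Hap1 reporter. My sensor binds heme directly, however, and both groups share the defect, so the comparison stands.

None of these alternatives holds up well. Under simple equilibrium binding, the ratio of bound to empty sensor falls from about 0.82 to 0.25, suggesting roughly threefold less available heme, though I trust the direction more than that figure. It says nothing yet about total heme, or whether synthesis or redistribution is responsible.

I will run the experiment as designed. If those numbers appear, I will conclude with good confidence that mild iron limitation reversibly lowers cytosolic labile heme in this strain, and report the occupancies as they stand.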